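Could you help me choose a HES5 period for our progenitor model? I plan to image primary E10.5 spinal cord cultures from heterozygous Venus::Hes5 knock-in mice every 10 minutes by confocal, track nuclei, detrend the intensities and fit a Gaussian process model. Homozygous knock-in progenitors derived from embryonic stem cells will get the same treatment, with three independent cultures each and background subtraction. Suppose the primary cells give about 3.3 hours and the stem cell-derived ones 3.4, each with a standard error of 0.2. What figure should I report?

Report about 3.3 hours, with a standard error of 0.2 hours, and use 200 minutes in the model. Cite the 3.4 hours from stem cell-derived progenitors as independent agreement.

The primary cultures are the natural reference because they are closest to the embryonic cells you are modelling. The two estimates differ by only 0.1 hours, while the standard error of that difference is about 0.3 hours, so there is no evidence of different periods. Averaging them would give 3.35 hours, a change of just three minutes.

One line carries one tagged allele and the other carries two, which could matter if Venus appreciably altered HES5 turnover or feedback. A large dosage effect should pull the estimates apart, however, and you see no sign of that. The extra brightness from a second allele does not itself shift the period. Ten-minute imaging also gives about 20 points per cycle, which resolves this rhythm comfortably. For a sensitivity analysis, roughly 2.9 to 3.7 hours is a sensible range.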